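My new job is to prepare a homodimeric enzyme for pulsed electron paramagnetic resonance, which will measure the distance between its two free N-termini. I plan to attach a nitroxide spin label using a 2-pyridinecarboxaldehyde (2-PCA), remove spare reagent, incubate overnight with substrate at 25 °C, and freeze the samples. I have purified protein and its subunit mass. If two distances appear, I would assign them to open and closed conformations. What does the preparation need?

Above all, I need to count the labels on each subunit by intact mass spectrometry after 24 hours of dialysis at 4 °C. I'll include adducts 18 Da above the expected dehydrated product. Spin concentration alone gives an average, in which bare subunits can offset doubly labeled ones.

Although 2-PCAs are designed for the N-terminus, roughly a quarter to two-thirds of the lysine-free cytochrome CjX183-D keeps two labels through dialysis. On RNase A and myoglobin, dialysis removes the extras. I can't tell in advance which my enzyme resembles. If it keeps a second spin, I could mistake the added distances for another conformation.

Retention also differs between protein and reagent pairs, so I'll dialyze a portion overnight at 25 °C and count again. Persistent extras or too little surviving label will send me to other spin-bearing 2-PCAs, each checked the same way.

A count gives no position, and my distances depend on position. I'll therefore digest the singly labeled product for tandem mass spectrometry and book the resonance measurements once the label maps to the N-terminus.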